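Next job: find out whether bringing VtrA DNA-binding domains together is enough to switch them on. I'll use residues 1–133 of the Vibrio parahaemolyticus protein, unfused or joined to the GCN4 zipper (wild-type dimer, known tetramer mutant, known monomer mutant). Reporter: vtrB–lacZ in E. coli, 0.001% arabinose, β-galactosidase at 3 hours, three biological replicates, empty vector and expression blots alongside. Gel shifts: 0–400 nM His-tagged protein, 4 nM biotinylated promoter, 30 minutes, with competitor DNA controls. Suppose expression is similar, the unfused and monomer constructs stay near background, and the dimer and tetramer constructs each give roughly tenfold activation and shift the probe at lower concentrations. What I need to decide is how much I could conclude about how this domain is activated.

Let's ask what each addition does besides its intended job. Could the zippers assemble differently once fused? They could, but these are well-characterised, independently folding modules. To overturn our reading, something other than association would have to make both assembling zippers activate while the closely related monomer mutant does not. That is unlikely. A tetramer behaving partly as a dimer would change only our claim about stoichiometry.

Could the zipper supply DNA binding or simply stabilise the protein? GCN4 recognises DNA through its separate basic region, and our blots show similar expression. The monomer fusion also controls for merely extending the domain.

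The His tag and biotin could affect binding, but they are shared across the gel shifts, competitor DNA tests specificity, and the reporter agrees independently. Arabinose is likewise common to all strains.

So we can conclude that forced oligomerisation is sufficient to activate residues 1–133 at the vtrB promoter in E. coli, without the membrane anchor, periplasmic domain or other Vibrio-specific factors. Stronger promoter binding is a likely contributor, and the tetramer design offers no evident advantage over the dimer. We haven't established the exact stoichiometry on DNA, or that natural signals activate full-length VtrA this way, which needs experiments in Vibrio.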